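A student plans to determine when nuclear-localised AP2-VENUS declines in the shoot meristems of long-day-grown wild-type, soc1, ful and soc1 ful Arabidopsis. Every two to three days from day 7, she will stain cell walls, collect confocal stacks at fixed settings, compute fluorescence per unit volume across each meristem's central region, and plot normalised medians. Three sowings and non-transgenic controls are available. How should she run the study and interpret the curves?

AP2-VENUS is nuclear, so fluorescence per tissue volume also depends on how much of that volume nuclei occupy. However, central meristem cells remain small and densely packed with nuclei through floral transition, so modest packing changes are unlikely to mimic a substantial, sustained decline. The regional measurement suits her question.

She should image fresh plants at the same time of day, use a consistently defined region and depth, avoid saturation, subtract non-transgenic background and normalise to a common reference within each sowing. She can then compare times to half-maximal signal, treating sowings as replicates. A later decline in the mutants, especially the double, would indicate that SOC1 and FUL both promote AP2 downregulation.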